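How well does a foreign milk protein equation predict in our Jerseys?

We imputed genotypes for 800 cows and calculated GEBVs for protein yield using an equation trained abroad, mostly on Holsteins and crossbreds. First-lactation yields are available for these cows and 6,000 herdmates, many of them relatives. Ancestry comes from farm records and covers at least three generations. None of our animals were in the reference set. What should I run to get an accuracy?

Run a bivariate animal model by REML, and let the data determine how heritable the GEBV is. Imputed genotypes and farm pedigrees both contain errors, so the answer may be less than half its theoretical value of one.

Use GEBV = mean + animal + residual and yield = fixed effects + animal + residual, including the herdmates. Fit them separately for starting values, following up a low GEBV heritability with parentage, sample and imputation checks. Then join them through the pedigree with an unstructured genetic matrix. Estimate both residual variances, starting away from zero, and their covariance, since your genotyped cows have yields. Accuracy is cov(a,g)/√[var(a) × var(g)], with a and g the additive effects for yield and GEBV.

Pinning the GEBV residual at zero should dilute this correlation with noise, and dropping a positive residual covariance should boost it. Support for this is theoretical, so try both models, preferring the free one unless that variance goes to zero.

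Quote GEBV heritability and standard errors too. Expect wide uncertainty, and remember that no residual structure makes a poorly matched equation suit Jerseys.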